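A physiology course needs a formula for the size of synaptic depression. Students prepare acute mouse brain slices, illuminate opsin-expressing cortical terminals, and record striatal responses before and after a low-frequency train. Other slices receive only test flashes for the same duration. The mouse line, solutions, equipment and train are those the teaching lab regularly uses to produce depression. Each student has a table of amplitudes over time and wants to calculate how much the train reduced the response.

Divide each slice's responses by its own mean baseline. A recorded amplitude is approximately A = g × r, where r is the biological response and g is a scale factor set by electrode placement. With stable placement, N = 100 × A / mean baseline A cancels g.

In control slices, N becomes 100 + d, where d is drift. In stimulated slices, it becomes approximately 100 + d + p, where p is the train's effect. Therefore p = N(stimulated) − N(control) over matching minutes. Average slices within each mouse and condition, then report p with a confidence interval across mice. Negative values indicate depression.

Screening other protocols would matter if this train were being carried into awake animals. Transfer is inconsistent between labs and must be checked in each preparation. Awake mouse orbitofrontal-striatal responses, for instance, appear little affected by 5 Hz or theta-burst but strongly reduced by prolonged 60 Hz. These students are using the very slice preparation in which their train is established, so the ordinary calculation is sufficient.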